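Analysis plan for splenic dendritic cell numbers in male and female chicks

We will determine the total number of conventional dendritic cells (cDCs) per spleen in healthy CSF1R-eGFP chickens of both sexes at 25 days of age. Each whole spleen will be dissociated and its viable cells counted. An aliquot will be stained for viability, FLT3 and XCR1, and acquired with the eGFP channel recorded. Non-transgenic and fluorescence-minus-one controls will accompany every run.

Most analysts would begin by selecting eGFP-positive cells, since cDCs express CSF1R. That would miss approximately 20% of them, because some have the full amount of surface receptor but weak or absent reporter signal.

We will instead display FLT3 against XCR1 for every live singlet and define cDCs as the FLT3-high XCR1-positive cluster. Its share of live singlets, multiplied by viable cell recovery, will give each total. Reporter status will be described subsequently, bird by bird, as the 20% figure is provisional. Both eGFP fractions will count towards the result.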